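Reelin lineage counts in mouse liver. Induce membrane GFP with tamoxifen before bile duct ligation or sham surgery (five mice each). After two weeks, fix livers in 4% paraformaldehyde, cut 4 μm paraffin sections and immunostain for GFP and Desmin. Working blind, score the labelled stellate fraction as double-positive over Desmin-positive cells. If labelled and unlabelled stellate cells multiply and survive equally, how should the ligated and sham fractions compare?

A heritable label keeps its share of a population when labelled and unlabelled cells expand equally. For this experiment to mislead despite clean staining controls and blind scoring, either the population being counted or the labelling itself would have to change after surgery.

A falsely low ligated fraction would point back to the denominator, since antibody controls show that Desmin is detected but not that each positive cell is stellate. Ligation expands portal fibroblasts, and vascular smooth muscle also contains Desmin. To turn an illustrative 50% into 40%, unlabelled outsiders would have to make up a fifth of all Desmin-positive cells. However, portal fibroblasts are mostly Desmin-negative or weakly stained, vessel walls are recognisable, and mouse stellate cells retain Desmin as they activate and multiply. Slight dilution around portal tracts is plausible, but a large shift across the section is unlikely. Desmin-dim stellate cells missed in sham livers drop out of both numerator and denominator, so they matter only if dimness tracks labelling.

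A falsely high fraction would point back to residual tamoxifen, whose elimination is largely biliary and would be slowed by ligation. This requires both active drug at surgery and substantial Reelin expression in previously unlabelled cells. The interval is not stated, and nothing given establishes such new expression, so this is a reason to allow a washout of a few weeks rather than to predict a rise.

The ligated and sham fractions should therefore be approximately equal, at the level set by the initial labelling, even though ligated livers will contain many more Desmin-positive and double-positive cells. Counting nucleated cells, excluding vessel walls and recording portal and lobular fields separately will keep the small denominator effect in view.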